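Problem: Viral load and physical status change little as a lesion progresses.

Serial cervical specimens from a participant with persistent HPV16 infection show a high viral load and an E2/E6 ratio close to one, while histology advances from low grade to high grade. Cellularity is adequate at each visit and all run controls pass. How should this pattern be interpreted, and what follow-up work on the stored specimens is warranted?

The most likely interpretation is progression with predominantly episomal HPV16. Integration is not required, and many high-grade lesions and some cancers retain only episomes. E6 and E7 can become deregulated without any change in DNA load, for example through methylation of the E2 binding sites in the viral control region. Clinical management should follow the histology.

The next possibility is integration that the ratio cannot see. Abundant episomes, including those shed by surrounding low-grade tissue, can mask a small integrated population. The ratio also stays near one with tandem integration of whole genomes, or any break or deletion that spares the short E2 amplicon, including those in E1, L2 or L1. Less often, a different HPV type is causing the high-grade lesion.

I would start with a pathology review of the serial biopsies, with p16 and Ki-67 staining to confirm the grade and mark the lesion. Then microdissect the high-grade area and repeat the load per cell, the E2/E6 ratio and broad genotyping. A lower ratio there suggests masked integration, while another type without HPV16 suggests a separate infection. Use short amplicons of similar length for fixed tissue, because fragmentation can distort the ratio.

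If you have well-preserved, unfixed DNA containing only HPV16, look for missed breaks by tiling E1 through L1 with five qPCR amplicons of 1 to 2 kb, verifying each one's efficiency. Divide each tile's copy number by that of a similar-length E6/E7 reference. If the lowest ratio falls below the range of intact controls, suspect integration. High loads can still mask it.

Next, compare the earliest and latest specimens by bisulfite sequencing of the E2 binding sites and L1/L2. Rising methylation would support a transforming infection, although it does not establish physical status. RNA in situ hybridization for E6/E7, paired with E4 immunostaining, can show the shift from productive to transforming infection in fixed sections.

If physical status must be settled, use HPV capture sequencing and confirm any viral-host junctions by PCR. You can then test earlier specimens with that junction PCR to see when the clone became detectable. Where RNA is well preserved, the APOT assay is a cheaper alternative that detects transcribed integrants.

Reserve an aliquot from every visit before starting, and spend material on the first and last visits initially. For now, report the result as "no E2 disruption detected, integration not excluded."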